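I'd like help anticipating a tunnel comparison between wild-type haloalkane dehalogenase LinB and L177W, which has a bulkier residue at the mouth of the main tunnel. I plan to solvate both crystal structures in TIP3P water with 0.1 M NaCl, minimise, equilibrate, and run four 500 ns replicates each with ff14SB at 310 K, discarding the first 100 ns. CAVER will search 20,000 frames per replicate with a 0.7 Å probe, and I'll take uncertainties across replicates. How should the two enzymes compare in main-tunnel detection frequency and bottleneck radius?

I start from what these tools assume. CAVER suits buried cavities reached through channels in a compact protein, and ff14SB with TIP3P suits folded, soluble proteins. LinB is both, and haloalkane dehalogenases are standard subjects for tunnel analysis.

My first question is whether tryptophan could swing aside and cancel its extra bulk. It probably will at times, but erasing the difference would require it to spend most of its time clear of the mouth, which seems unlikely in that crowded position. The 1.6 µs retained per enzyme should sample local gating reasonably, although slow flips may scatter the mutant replicates.

I also wonder about the probe. At 0.7 Å, half the radius of water, it detects gaps that nothing could pass through, so wild-type detection may approach its ceiling. That would compress the frequency difference without reversing it. Averaging radii only over detected frames likewise understates the narrowing.

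I expect L177W to show the main tunnel less often and with a smaller bottleneck. As rough estimates, I would put wild type at 1.3–1.6 Å, detected in most frames, and the mutant nearer 1.0 Å. I would cluster both consistently and also report the fraction of all frames above 1.4 Å, which should separate them clearly.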